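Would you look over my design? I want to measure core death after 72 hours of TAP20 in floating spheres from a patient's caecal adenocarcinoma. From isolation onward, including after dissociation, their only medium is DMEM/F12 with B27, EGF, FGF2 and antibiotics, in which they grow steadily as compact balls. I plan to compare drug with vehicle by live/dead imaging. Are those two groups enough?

A drug-versus-vehicle test in a single medium falls short when that medium contains the ROCK inhibitor Y-27632, which wipes out TAP20's core killing in patient colon spheres. Such cultures need testing with and without it. Your cells never encounter it and grow well, so there is nothing to withdraw, and your design answers your question.

Form spheres for three days from 3,000 cells per well in 96-well ultra-low-attachment plates. Apply 5 µM TAP20 or matched vehicle for your 72 hours, then stain and compare the interiors. Keep the nutrients as they are, since this killing requires no added starvation. Outcomes vary among laboratories, so let your own images decide, after confirming that the vehicle spheres remained healthy.

If you see no extra death, check TP53, test in monolayers that your drug blocks starvation-induced ATF4, and include responsive HCT116 spheroids, also free of Y-27632. With those controls working, you can report no killing at that dose and time. Go ahead with your two groups in your present medium.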